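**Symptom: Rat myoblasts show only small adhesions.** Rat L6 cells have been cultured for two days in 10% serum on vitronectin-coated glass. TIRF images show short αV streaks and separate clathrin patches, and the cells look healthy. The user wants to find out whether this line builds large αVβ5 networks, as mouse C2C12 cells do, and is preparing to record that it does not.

**Likely cause:** The culture may be too young for this coating. Even C2C12 cells need roughly ten days on vitronectin, compared with one to three on fibrillar collagen I.

**Remedy:** Replate on a thin film of neutralized collagen I, polymerized at 37 °C. Look for interconnected αV and stonin1 staining, and measure clathrin separately, because networks are largely free of it.

**Check:** Collagen's advantage is unquantified and may not transfer to L6. Score the fraction of cells with networks on both coatings at 24, 48 and 72 hours before concluding anything.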